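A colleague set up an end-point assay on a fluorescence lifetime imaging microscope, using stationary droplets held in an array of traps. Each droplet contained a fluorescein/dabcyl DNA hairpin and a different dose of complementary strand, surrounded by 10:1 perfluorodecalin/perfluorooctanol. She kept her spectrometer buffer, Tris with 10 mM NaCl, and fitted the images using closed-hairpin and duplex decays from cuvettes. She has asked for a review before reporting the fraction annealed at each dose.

Reusing the cuvette buffer and references is customary, but it assumes that the hairpin decays identically inside a droplet. With this carrier and only 10 mM NaCl, that is unsafe. Low salt can distort the droplet decay even when a cuvette salt series is flat, and the fit may count the distortion as a change in annealed fraction. Trapped droplets have the same oil-water interface as moving ones.

She should repeat the series with 150 mM NaCl, 25 mM Tris at pH 7.5 and 0.2 mM MgCl2 in every aqueous stock. First she should compare pure hairpin and pure duplex between traps and cuvette. Amplitude fractions should agree to about 0.03, hairpin lifetimes to 10–20% and the duplex lifetime to about 3%.

Support for 150 mM is limited to one system, so any remaining mismatch calls for more salt in both formats, then a better-passivating surfactant if needed. Once they agree, she can obtain the annealed fraction α from F = (1−α)F_hairpin + αF_duplex, using fixed, normalised references convolved with the instrument response.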